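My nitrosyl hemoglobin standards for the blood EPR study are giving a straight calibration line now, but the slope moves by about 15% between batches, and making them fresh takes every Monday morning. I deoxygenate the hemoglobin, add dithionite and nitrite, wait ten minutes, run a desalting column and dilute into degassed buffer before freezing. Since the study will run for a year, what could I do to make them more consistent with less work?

Make one large batch, freeze it in matched EPR tubes, and keep those in liquid nitrogen for the whole study. Nitrosyl hemoglobin keeps well at that temperature, and you can remeasure the same tubes without thawing.

Your variation most likely comes from column recovery and oxygen exposure, so I would make these changes:

- Measure the concentration after desalting, using a sealed anaerobic cuvette, and check the visible spectrum for complete conversion and absence of methemoglobin.
- Dilute anaerobically and freeze immediately, since residual oxygen matters in dilute standards. Adding about 1 mM dithionite helps once the nitrite has been removed.
- Fix the pH and buffer, and calibrate by double integral, because the hyperfine pattern and peak height vary with conditions. HEPES avoids the large pH drop of freezing sodium phosphate.

Prepare three sets of five concentrations, keeping one in a separate dewar, and verify the spin concentration against Cu-EDTA under nonsaturating conditions. Vapor-phase storage avoids liquid seeping into tubes and bursting them on warming.

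Each session, run one midrange standard and the Cu-EDTA. If both move together, suspect the spectrometer or positioning, whereas a change in the hemoglobin alone calls for a reserve tube. Repeat the full curve quarterly, or whenever that check shifts by more than about 10 percent.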